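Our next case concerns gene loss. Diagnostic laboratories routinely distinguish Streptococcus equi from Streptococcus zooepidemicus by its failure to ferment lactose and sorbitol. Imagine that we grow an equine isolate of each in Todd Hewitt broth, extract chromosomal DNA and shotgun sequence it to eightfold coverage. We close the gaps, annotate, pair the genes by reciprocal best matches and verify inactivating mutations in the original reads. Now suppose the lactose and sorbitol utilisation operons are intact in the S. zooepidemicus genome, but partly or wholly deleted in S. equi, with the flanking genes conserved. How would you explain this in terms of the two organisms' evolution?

What your comparison directly detects is sequence present in one assembly and missing from the other, so I would first ask whether anything else could look like that. Eightfold shotgun coverage can leave gaps, and reciprocal best matching can miss a divergent or duplicated gene. However, you have closed the gaps and found the conserved flanks. If the operons were still there, the sequence between those flanks would contain them, whereas reads crossing a shortened junction are positive evidence of absence. The fermentation tests, which respond to acid made from each sugar, independently argue against a working copy elsewhere.

The other question is direction, since two genomes alone cannot always distinguish loss in one from gain in the other. Where truncated genes remain, loss is clear, because a lineage that never had the operon would have no remnants. A wholly missing operon is more ambiguous, but fermentation is widespread in the diverse S. zooepidemicus population, and S. equi is a narrow clone derived from within that diversity. Loss is much the simpler explanation.

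I would therefore read this as reductive evolution accompanying host restriction. S. equi descended from a S. zooepidemicus-like ancestor that could use both sugars. S. zooepidemicus remains a versatile opportunist of many hosts and tissues, where a broad carbohydrate repertoire is useful. As S. equi specialised in causing strangles and persisting in horses, selection to maintain these pathways probably relaxed, and deletions became fixed, helped by a population bottleneck. The conserved flanks indicate local deletions from a shared ancestral chromosome, and the consistency of the diagnostic phenotype suggests that function was lost before today's strains diverged. The deletions account for the failure to ferment lactose and sorbitol, although they need not have been advantageous or have caused the specialisation.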